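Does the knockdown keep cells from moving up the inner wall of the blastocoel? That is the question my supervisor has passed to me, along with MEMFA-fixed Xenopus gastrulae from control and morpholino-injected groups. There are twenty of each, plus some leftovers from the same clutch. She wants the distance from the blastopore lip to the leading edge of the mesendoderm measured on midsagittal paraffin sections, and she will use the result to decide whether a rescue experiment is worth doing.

Most people would give such tiny embryos about 30 minutes in xylene, then trim that further if the yolk crumbled. I can see the appeal, since we are all taught that xylene embrittles tissue. Yet for yolk-laden stages, bench experience favours much longer clearing. One unproven explanation is that alcohol lingers in the yolk and blocks the paraffin.

This matters here because my leading edge is itself yolky. If it breaks away, I could mistake a cutting artefact for stalled migration.

Both groups will therefore spend 12–16 hours in pure xylene. Beforehand they need a day in 70% ethanol, followed by absolute ethanol and absolute isopropanol for an hour apiece. The morning after clearing, they get one hour of wax at 65°C, ready for embedding and sectioning at 8–10 μm.

Nobody has put a number on the gain, and that window is only a working range. I will practise on the leftovers, looking for an unbroken blastocoel roof and a complete vegetal mass. Any adjustment will come from splitting one batch, changing clearing alone, and scoring the fraction of intact sections per embryo.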